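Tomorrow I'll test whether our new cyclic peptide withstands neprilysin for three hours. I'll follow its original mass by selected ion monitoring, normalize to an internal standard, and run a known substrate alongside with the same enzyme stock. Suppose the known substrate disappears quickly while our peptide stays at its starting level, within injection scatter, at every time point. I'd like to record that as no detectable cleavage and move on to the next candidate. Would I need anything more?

The weakness of watching a single mass is that any change in mass looks like destruction. Elabela-32 with rat neprilysin is the example I remember: it oxidizes while staying full length, its original ions fade, and a resistant peptide seems to be a substrate. Faced with an unexplained decline, I would look for species heavier by multiples of 16 Da and include them in the uncut total.

Here, though, I would have no decline to explain. Oxidation and cleavage both take molecules away from the original mass, and even a single cut that merely opened the ring would add 18 Da. A level signal therefore means that neither has consumed a measurable amount. The disappearance of the known substrate would also show that the enzyme was active.

I don't need additional channels or an oxidized standard for that outcome. I'll plot the normalized areas relative to time zero, record no detectable cleavage over three hours at this enzyme concentration, and start on the next candidate.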